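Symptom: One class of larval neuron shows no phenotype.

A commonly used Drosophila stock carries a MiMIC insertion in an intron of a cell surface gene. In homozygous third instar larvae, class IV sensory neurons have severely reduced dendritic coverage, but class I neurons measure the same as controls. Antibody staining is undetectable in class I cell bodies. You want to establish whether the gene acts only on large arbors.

Intronic traps usually leave the coding sequence intact, so any transcript spliced around the cassette can make working protein. A small supply may fully support one neuron class while another collapses, making a shared requirement look selective.

To resolve this, change the allele before adding more larvae.

1. Obtain or make a germline deletion that disrupts the coding sequence early. Verify protein loss on a western blot with a validated antibody.
2. Backcross both alleles to one background for about five generations.
3. Measure both classes in larvae of the same age, treating each heterozygote as a separate group.
4. Recheck the negative stain with an endogenous tag, imaging entire neurons from embryo to third instar. Cell bodies at one stage can give a false impression of absence.

Class I defects in the deletion mean that both classes need the gene. They are only indirect evidence of leakage, so assay normal transcript and full-length protein in the insertion stock. If the two alleles agree on every readout, keep using the stock. Until then, limit any negative statement to the allele tested.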